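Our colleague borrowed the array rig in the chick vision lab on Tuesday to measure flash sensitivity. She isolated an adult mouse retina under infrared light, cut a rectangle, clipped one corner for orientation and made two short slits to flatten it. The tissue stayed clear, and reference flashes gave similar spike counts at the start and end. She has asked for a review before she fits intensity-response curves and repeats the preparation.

The detail that matters is the species: although the rig belongs to a chick lab, this retina came from a mouse. Angular cuts deserve suspicion in chick tissue, where a corner or other small injury can set off spreading depression. That wave of depolarisation crosses the piece within minutes and can suppress light responses far from its source. People recording from chicks therefore cut rounded pieces from areas that never folded, and draw the orientation instead of marking the tissue.

Mouse retina does not normally require that treatment. A rectangle with a clipped corner and relief slits is a routine preparation, and nothing in her session suggests trouble, since the tissue remained clear and the reference responses held steady. Rounding the next piece would only add handling and remove a useful landmark.

She should go ahead with the analysis. For each well-isolated unit, she can subtract baseline firing, average the repeats at each intensity and fit the curve to estimate the half-maximal intensity. She can prepare the next retina in the same way.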